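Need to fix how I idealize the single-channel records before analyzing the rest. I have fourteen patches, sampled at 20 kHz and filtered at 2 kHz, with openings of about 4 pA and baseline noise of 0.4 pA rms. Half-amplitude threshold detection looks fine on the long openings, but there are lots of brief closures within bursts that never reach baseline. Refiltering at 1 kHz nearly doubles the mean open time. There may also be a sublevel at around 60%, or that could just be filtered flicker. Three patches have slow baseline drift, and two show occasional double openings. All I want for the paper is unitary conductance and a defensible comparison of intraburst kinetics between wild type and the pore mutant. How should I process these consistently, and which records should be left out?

Keep half-amplitude detection at 2 kHz throughout, since 1 kHz merges openings by hiding closures.

1. Subtract drift using closed periods, discarding stretches where baseline is ambiguous.
2. Measure conductance from current-voltage slopes, using openings longer than 1 ms.
3. Interpolate and impose one 0.15 ms resolution on both genotypes, checking that mutant thresholds exceed four times the noise.
4. Define bursts from each patch's shut-time distribution, then fit with missed-event correction (HJCFIT or QuB).
5. Keep the double-opening patches for conductance. Use them for kinetics only if overlaps are rare, dropping affected bursts.
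6. Accept the sublevel only if it forms flat plateaus longer than 1 ms.

Compare genotypes with patches as replicates, and confirm that the conclusion survives a 0.25 ms resolution.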